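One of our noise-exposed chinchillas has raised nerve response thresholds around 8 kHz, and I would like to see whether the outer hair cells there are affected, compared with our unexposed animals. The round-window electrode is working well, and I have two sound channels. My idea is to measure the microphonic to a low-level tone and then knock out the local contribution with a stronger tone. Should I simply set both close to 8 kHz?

Currents from a tone's peak region largely cancel at the round window because their phases rotate rapidly. Two close tones isolate just those currents, leaving a difference about 18 dB below the full microphonic at 4 kHz. Octave spacing isolates nearly in-phase currents, only about 8 dB down.

Play the stronger tone at 8 kHz and the weaker at 3.8 kHz. Subtract the complex 3.8-kHz amplitude with both playing from that with the weaker alone. This tests the stronger tone's place, 8 kHz. The sizes are provisional, so check them in your unexposed animals.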